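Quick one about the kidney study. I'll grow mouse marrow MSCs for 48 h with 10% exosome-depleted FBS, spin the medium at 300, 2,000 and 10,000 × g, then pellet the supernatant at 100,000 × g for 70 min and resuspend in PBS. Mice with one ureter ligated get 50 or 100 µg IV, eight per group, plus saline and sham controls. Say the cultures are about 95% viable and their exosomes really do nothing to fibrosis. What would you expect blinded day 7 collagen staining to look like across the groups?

A false benefit would have to come from something else in the pellet, since saline and sham controls cannot separate exosomes from material that sediments with them.

Fragments of broken cells, including endoplasmic reticulum, are one candidate. However, 95% viability limits their supply, and the 2,000 and 10,000 × g spins remove most larger pieces. Some small membranes will remain, but this minor fraction would need considerable antifibrotic potency to counter a continuously obstructed ureter, which is unlikely.

The unwashed pellet will also carry bovine serum proteins and some MSC-secreted factors. Serum protein could make up much of the nominal dose, but tens of micrograms are unlikely to alter renal collagen within a week, and nearly all soluble factors leave with the supernatant. These contaminants would complicate attribution of a positive result, but give little reason to expect one.

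Day 7 staining should therefore show sparse, normal collagen in sham kidneys and clearly increased interstitial collagen, with dilated tubules, in all three ligated groups. The saline, 50 µg and 100 µg groups should overlap within ordinary animal variation, with no consistent dose trend.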